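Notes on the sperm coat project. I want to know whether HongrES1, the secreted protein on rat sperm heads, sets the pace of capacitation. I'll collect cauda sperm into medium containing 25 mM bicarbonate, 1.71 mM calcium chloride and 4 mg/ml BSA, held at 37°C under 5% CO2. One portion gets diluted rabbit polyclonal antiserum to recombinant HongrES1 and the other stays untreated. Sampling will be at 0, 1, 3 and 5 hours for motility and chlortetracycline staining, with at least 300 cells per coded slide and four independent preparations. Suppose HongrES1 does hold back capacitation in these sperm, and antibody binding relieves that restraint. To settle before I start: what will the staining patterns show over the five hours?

I first check whether there is room to see an acceleration. Bicarbonate, calcium and BSA support capacitation, so the untreated sperm will progress too, and may gradually shed HongrES1 on their own. Rat sperm take several hours, however, so the 1 and 3 hour samples should catch a lead even if the controls begin to catch up by 5 hours.

Then I consider what comes with the antibody. Serum contains albumin and lipoproteins that accept cholesterol, and the untreated portion receives none. At an illustrative 1:100 dilution, it adds roughly 0.4 mg/ml albumin to the 4 mg/ml already present. I would expect a modest push in the same direction, unlikely to hide the effect, although it matters for attributing that effect to HongrES1.

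Antibody on the head could also agglutinate sperm or fix complement, with damaged cells then scored as acrosome-reacted. To overturn the pattern, that would have to affect a substantial share of the cells. It is less likely with well-diluted serum, and should be apparent as clumping or lost movement in the motility samples. Heating the serum at 56°C for 30 minutes removes the complement concern.

On your assumption, I expect both portions to start mostly with the uniformly fluorescent, uncapacitated F pattern. F will then decline as the capacitated B pattern, with its dark postacrosomal band, increases. This shift should come earlier with antiserum, probably emerging by 1 hour and being clear by 3, with the gap persisting or narrowing at 5. The acrosome-reacted pattern should remain a slowly rising minority, with a smaller difference between portions, since capacitation does not itself trigger the reaction. Motility should stay broadly similar. I would add a portion with equally diluted, identically heated preimmune serum, so that you can assign the faster shift to the antibody.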